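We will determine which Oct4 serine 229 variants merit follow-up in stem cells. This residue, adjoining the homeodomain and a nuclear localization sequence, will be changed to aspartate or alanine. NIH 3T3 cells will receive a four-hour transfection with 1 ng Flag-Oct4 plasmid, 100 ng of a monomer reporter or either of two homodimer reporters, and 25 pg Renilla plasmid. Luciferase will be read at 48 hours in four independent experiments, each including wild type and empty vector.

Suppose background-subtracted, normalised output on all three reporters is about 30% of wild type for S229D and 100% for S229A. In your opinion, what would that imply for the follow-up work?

Your three reporters fall together, which points to something they all require, rather than a defect in one homodimer arrangement. Normal activity from S229A shows that the serine itself is dispensable here, and with only 1 ng of plasmid, saturation is unlikely to be hiding a large defect.

A negative charge beside the localization sequence could reduce nuclear import. To explain the whole result, though, it would have to remove roughly 70% of nuclear Oct4, assuming a proportional response, while leaving the basic import residues intact. That is possible, but weaker DNA binding from added negative charge beside the homeodomain seems likelier. Reduced import or protein abundance would change your explanation of the defect, but would still leave you a variant worth pursuing.

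I would prioritise S229D for the stem cell work, with wild type and S229A as comparators. The pattern is consistent with phosphorylation at this site restraining overall Oct4 activity, without establishing that it occurs or which step it affects. Flag staining, a blot and a DNA-binding assay would help locate that step. Keep S229A because it could reveal a phenotype in stem cells if they phosphorylate the site more than 3T3 cells do.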